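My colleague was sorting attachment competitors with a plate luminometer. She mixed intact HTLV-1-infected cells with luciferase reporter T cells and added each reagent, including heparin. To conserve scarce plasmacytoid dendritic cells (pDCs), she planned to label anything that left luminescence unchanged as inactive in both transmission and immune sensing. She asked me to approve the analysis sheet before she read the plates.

That rule could misclassify heparin, which can leave transmission apparently unchanged while raising pDC contacts and interferon. Virions embedded in the cell-surface matrix probably escape competition, while the multivalent polymer may help pDCs stick.

She should give each outcome its own column. Add donor-matched pDC co-cultures with and without heparin, counting conjugates at 4–5 hours and measuring interferon at 20–24 hours. Score increases as well as decreases, and verify inhibition with the envelope's receptor-binding domain. Because support for this effect is narrow, she should try several doses.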